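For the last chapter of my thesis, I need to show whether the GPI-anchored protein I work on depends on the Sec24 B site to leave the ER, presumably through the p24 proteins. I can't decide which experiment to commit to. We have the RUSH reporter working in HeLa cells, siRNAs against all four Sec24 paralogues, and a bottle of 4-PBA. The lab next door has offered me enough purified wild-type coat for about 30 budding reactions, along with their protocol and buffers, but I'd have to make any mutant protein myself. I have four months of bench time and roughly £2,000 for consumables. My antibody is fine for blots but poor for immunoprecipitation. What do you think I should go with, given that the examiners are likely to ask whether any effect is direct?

I'd commit to RUSH with Sec24 knockdown and rescue, comparing wild type with a B-site mutant. It tests the site itself and builds on what already works. Purifying mutant coat could swallow your four months, and 30 reactions leave little room for troubleshooting.

1. In weeks 1 to 4, knock down Sec24A/B and Sec24C/D in pairs, starting at 10 to 20 nM siRNA for 72 hours, and confirm by blot. I'd expect C/D to matter most for a GPI-anchored protein. Order plasmids and primers now.
2. In weeks 3 to 8, make tagged, siRNA-resistant wild-type and B-site mutant versions of the relevant paralogue, using an established mutation such as L750W in human Sec24D. Check that they express equally and reach ER exit sites.
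3. In weeks 8 to 13, measure Golgi arrival at about 0, 10, 20, 30 and 60 minutes after adding 40 µM biotin, in three independent experiments scored blind. Include a cargo that uses another Sec24 site, to show that the mutant otherwise works.
4. In parallel, knock down TMED10 or TMED2, and try 4-PBA at 5 to 10 mM with a short pretreatment. Little additional delay on combining p24 loss with the mutant would support a shared pathway. Treat 4-PBA as supporting evidence, since it has other effects.

That leaves a month for slippage and should fit your budget, provided you don't need many new antibodies.

On directness, your protein is lumenal and cannot touch Sec24, so the claim to defend is that export needs the B site and p24. Rescue won't prove that p24 is the physical bridge, and you should say so.

If time allows, use the gifted coat for budding with and without about 10 mM 4-PBA, blotting for your protein, p24 and a B-site-independent control cargo. Your neighbours' buffers probably contain acetate, which also binds the B site and may blunt the drug's effect. Use 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2 for the final membrane wash and reaction, keep the coat in chloride, and match sodium 4-PBA with NaCl in the control. Selective loss would show an effect on packaging itself, with no immunoprecipitation needed. Make this your main experiment if the rescue isn't working by week 10.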